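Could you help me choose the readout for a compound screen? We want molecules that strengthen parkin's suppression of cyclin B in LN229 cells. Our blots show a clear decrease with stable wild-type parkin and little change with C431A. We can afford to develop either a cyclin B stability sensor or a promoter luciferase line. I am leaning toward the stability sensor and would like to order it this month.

A band that returns with a catalytic mutant can reflect restored transcription just as well as restored stability. Changing C431 can impair parkin's repressor activity, directly or through the turnover of other transcription factors. C431S has this problem, and you cannot assume that alanine avoids it. Your sensor might therefore miss the whole effect.

Before ordering, make catalytically intact parkin with a nuclear export signal (NES) at its N-terminus. Establish it alongside empty vector (EV) and wild type (WT).

Use microscopy and fractionation to show that nuclear/(nuclear + cytoplasmic) signal drops, without expecting zero. The fusion may express poorly, so bring WT down to the same abundance. Another target that still decreases would help show that the tag has spared activity.

Next, measure cyclin B mRNA and protein in every line. From normalized bands, compute R = (EV − NES)/(EV − WT). Loss of WT's mRNA repression in the fusion tells you that the separation works. That check matters because experience with this design is limited. Then choose as follows.

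- If R is around zero and mRNA recovers, favor the promoter line. Remember that export would also interrupt nuclear degradation.
- If R is around one or higher, cytoplasmic action is sufficient and the sensor is reasonable. If WT also lowers mRNA, control is probably dual and the sensor will miss transcriptional hits.
- If R lies between, check for incomplete export before concluding that both routes contribute.

Do not rank the two routes by R, since concentrating parkin in the cytoplasm can exaggerate degradation.

Finally, validate your choice. The promoter screen needs evidence of promoter occupancy and loss of response when the binding site is removed. The stability screen needs co-immunoprecipitation followed by a ubiquitination or half-life assay.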